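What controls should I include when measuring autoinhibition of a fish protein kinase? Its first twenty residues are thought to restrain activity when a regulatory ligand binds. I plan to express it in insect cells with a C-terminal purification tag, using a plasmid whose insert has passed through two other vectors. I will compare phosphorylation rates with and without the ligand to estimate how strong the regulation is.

What stands out is that your regulation depends on the N-terminus, while your insert may have collected extra bases just ahead of it. A C-terminal tag will purify shortened protein too, and checking the coding sequence will not reveal the risk.

The precedent is human ORMDL3 expressed from pCAG in HEK293F cells. There, a 14-nucleotide cloning remnant gives mostly protein that appears N-terminally shortened, and its purified enzyme complex loses ceramide inhibition. How often this happens elsewhere is not established, so treat it as something to check in your kinase.

Read the upstream junction. If it holds leftover bases, make a version without them, keeping the native second residue. Prepare old, clean and deliberately truncated proteins, and run a gel that resolves the latter two. Also measure activity with and without ligand, as a gel can miss a one-residue difference.

Should a lower band survive recloning, identify its N-terminus by mass spectrometry. Keep the old plasmid if both versions give one full-length band and equal regulation. Switch if recloning removes a lower band or restores the response.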